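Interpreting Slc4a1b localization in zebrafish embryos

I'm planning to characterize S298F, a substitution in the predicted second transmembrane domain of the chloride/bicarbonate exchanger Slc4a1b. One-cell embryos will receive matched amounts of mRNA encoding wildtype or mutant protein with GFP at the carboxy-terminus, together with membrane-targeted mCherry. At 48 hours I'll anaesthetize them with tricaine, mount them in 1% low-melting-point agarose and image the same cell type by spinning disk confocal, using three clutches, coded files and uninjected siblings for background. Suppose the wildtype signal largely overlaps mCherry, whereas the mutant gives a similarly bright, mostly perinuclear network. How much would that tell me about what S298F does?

The GFP sits on the cytoplasmic carboxy-terminal tail, a region that contributes to trafficking in anion exchangers, so it is natural to ask whether the tag could hold the protein inside the cell. If it did, however, the wildtype fusion should be retained too. In your proposed result it reaches the membrane with the same tag, in the same cell type and at the same mRNA dose. The tag would have to cause retention only in combination with an otherwise harmless S298F. That is a much less likely explanation than a direct effect of replacing a small polar residue with a bulky aromatic one in a packed transmembrane helix, and it would not change my reading.

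The result would therefore be good evidence that S298F impairs delivery of Slc4a1b to the cell surface. Similar brightness indicates that the mutant is made and accumulates in comparable amounts, so neither poor expression nor greater overloading of the secretory pathway explains the difference. The mCherry shows where the plasma membrane lies in each cell, and agreement across three clutches scored blind would make the comparison convincing.

A perinuclear network is the typical appearance of the endoplasmic reticulum. The most likely mechanism is that the substitution disturbs helix packing or insertion and the protein is held back by quality control, although naming the compartment definitively would take an ER marker. Less exchanger at the surface predicts less chloride/bicarbonate exchange there, while the images do not measure whether any mutant molecules that arrive can still transport.

Quantify the fraction of GFP at the mCherry-defined membrane for each embryo and show the values by clutch. You could then report that S298F markedly reduces plasma membrane localization of Slc4a1b, with a pattern consistent with ER retention.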